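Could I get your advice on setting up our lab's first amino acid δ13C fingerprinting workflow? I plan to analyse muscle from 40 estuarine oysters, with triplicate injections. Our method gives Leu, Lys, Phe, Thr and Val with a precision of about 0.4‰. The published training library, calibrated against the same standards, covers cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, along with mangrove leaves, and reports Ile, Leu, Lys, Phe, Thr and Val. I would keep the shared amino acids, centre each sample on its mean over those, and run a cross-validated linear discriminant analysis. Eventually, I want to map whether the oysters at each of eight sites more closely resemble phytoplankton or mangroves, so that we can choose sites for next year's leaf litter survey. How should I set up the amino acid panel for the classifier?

My starting point is the five shared amino acids, Leu, Lys, Phe, Thr and Val. All are essential, so their carbon skeletons should pass from food to oyster muscle with little isotopic change.

I first wonder whether losing Ile matters. It may carry some discrimination, but vascular plants and algae generally differ across several essential amino acids, and I am asking only for that broad split. Separating diatoms from dinoflagellates would be more demanding. Cross-validation on the five will show directly whether enough information remains, so I see no reason to develop an Ile measurement now.

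Could the processing create a difference? Shared standards deal with the main calibration concern, and centring removes any offset common to all amino acids in a sample. The library must be recentred over the same five, since a mean that included Ile would shift it relative to the oysters. The five centred values also sum to zero, so only four are independent. Omitting any one column after centring avoids a singular covariance matrix and loses nothing.

Next I consider noise. A precision of 0.4‰ is small beside the differences of a few per mil that I would expect between plant and algal patterns. Triplicate injections help, although they are still measurements of one oyster.

What I cannot exclude is food missing from the library. Bacteria and fungi on decaying leaves can make their own essential amino acids, so litter carbon might reach oysters without a mangrove fingerprint. That limits claims about diet, but the aim here is only relative resemblance to guide a survey, and no change of panel would supply the missing sources.

I would go ahead with Leu, Lys, Phe, Thr and Val, centred identically in both datasets, and give four of the centred columns to a two-class analysis of pooled phytoplankton against mangroves. I would average injections per oyster and map the continuous discriminant score by site, since every site could fall on the phytoplankton side. I am fairly confident the library classes will separate, and less sure that the sites will differ much.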